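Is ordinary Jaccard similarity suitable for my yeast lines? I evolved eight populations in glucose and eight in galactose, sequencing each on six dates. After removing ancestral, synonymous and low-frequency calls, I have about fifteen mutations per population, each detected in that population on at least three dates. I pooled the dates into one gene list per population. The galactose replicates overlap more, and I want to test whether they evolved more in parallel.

Yes. Pooling dates can mislead when mutations seen only once add private genes to the union, lowering similarity more in one treatment. That calls for comparing results with and without them, since frequency cutoffs and chance corrections do not solve it. But all your mutations appear on at least three dates, so removing single detections would leave identical lists.

Go ahead and calculate J = |A∩B| / |A∪B| for pairs within each sugar. Report the difference in means, and test it by permuting population labels, because pairs share populations.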